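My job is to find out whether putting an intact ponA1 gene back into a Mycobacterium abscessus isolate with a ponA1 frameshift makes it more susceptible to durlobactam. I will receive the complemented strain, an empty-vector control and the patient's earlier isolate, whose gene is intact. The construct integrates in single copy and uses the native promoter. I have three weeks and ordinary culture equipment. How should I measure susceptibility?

A rescue experiment needs an assay that can see the defect in the first place. Some differences between strains appear only under particular growth conditions. Under others, the defective and repaired strains both resemble the original, and the repair seems to do nothing.

My habit would be broth microdilution, and for this gene and drug it is a poor choice. In laboratory strains, PonA1 loss raises the agar MIC more than sixteenfold but the broth MIC twofold at most. I couldn't have reasoned that out, and it remains unexplained. If this isolate behaves similarly, my three strains would fall within assay noise in broth, and I would wrongly dismiss the frameshift.

I'll therefore use agar dilution: 7H10 in 48-well plates, with twofold durlobactam steps from 1 to at least 128 mg/L and drug-free wells. All three strains and a susceptible reference go on together, as 15 µL spots at an OD600 of 0.05. I'll settle how to score haze and lone colonies beforehand, read after five days at 37 °C, and repeat independently. If the frameshift is responsible, the empty-vector control should sit at least fourfold above the earlier isolate on agar, and the complemented strain should fall back towards baseline.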